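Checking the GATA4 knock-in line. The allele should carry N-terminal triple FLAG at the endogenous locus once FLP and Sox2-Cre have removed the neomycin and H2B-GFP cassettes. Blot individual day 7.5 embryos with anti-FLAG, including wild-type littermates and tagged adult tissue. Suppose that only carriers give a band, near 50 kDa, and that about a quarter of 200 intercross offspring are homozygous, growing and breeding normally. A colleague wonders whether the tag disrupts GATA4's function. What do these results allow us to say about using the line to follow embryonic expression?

The signal starts at the endogenous Gata4 locus, so transcription should follow the normal regulatory elements once the cassettes are gone. An allele still blocked by a cassette would not be expected to yield full-length tagged protein. Translation should give GATA4 plus about 3 kDa of tag, consistent with the band near 50 kDa. Maternal immunoglobulin heavy chain carried through dissection could run there too, but it would also appear in wild-type littermates. A band confined to carriers identifies the tagged product.

The protein must then enter the nucleus, bind DNA and recruit partners, and an N-terminal tag could interfere with its activation regions. The breeding result tests this directly, because homozygotes have no untagged allele to rely on. Loss of GATA4 kills embryos through defects in ventral folding and heart formation, and substantial reductions also compromise development. Serious disruption would therefore deplete the expected 50 or so homozygotes among 200 offspring. Their presence in that proportion, with normal growth and fertility, rules out a major defect. A subtle change in activity remains possible, but is unlikely to alter where and when the protein appears.

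Some protein could lose its tag or be left behind during extraction. Tag removal would have to be extensive and tissue-specific to distort the expression pattern, and nothing here suggests that. Lysis does discard spatial information, so the blot establishes expression in the day 7.5 sample without identifying the cells responsible.

The results support using the line to follow embryonic GATA4 protein. The tagged product is detectable, is of the expected size and functions well enough to sustain normal development and reproduction. Anti-FLAG staining, with wild-type littermates to establish background in that application, is the appropriate next step for mapping expression. There will be no GFP readout, since that cassette has been removed.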